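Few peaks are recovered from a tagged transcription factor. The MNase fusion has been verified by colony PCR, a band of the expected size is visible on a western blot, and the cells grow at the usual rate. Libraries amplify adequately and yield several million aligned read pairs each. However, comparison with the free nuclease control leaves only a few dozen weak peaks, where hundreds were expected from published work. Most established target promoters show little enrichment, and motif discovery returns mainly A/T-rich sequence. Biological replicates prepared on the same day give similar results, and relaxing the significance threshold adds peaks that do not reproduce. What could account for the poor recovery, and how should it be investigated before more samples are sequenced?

The likeliest explanation is that background cleavage is swamping specific cutting, usually through overdigestion. A/T-rich motifs reflect MNase's own preference, and neither the western nor normal growth proves that the fusion binds or cuts DNA.

First, view tagged and control tracks separately at ten established targets. Then run digests of 0, 15, 30, 60 and 300 seconds on a gel, including an untagged strain. Together these help separate the main causes:

1. Digestion is too long if both tracks show general promoter cutting and DNA smears early. Use 15 to 60 seconds or a lower temperature. Cutting at time zero calls for EGTA in the washes.
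2. The comparison is hiding signal if the tagged tracks show clear target peaks. Match the control by extent of digestion, and call peaks from fragment ends.
3. Cleavage is failing if DNA stays intact and late samples resemble the untagged strain. Use fresh, fully dissolved digitonin at 0.1% and 2 mM calcium, with Reb1-MNase as a positive control.
4. The factor may not be binding if cleavage works but targets remain flat. Match the published growth or induction conditions, sequence the fusion and measure a target transcript. Move the tag to the other terminus if function is impaired.

Before sequencing again, confirm preferential cutting by qPCR across two known sites and an unbound promoter. If ChIP-qPCR shows binding but ChEC still fails, MNase may be unable to reach DNA, particularly with a short linker on a terminus held away from it. Restore the standard linker of about 33 residues, including 3xFLAG, if yours is shorter, or tag the other end, and retest cutting. Failing that, use ChIP-seq or ChIP-exo.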